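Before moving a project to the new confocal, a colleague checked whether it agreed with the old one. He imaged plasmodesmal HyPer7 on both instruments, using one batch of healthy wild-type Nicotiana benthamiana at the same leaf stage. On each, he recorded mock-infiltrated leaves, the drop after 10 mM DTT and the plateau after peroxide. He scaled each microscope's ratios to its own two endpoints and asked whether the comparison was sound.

His calibration is appropriate. Separate DTT minima become misleading when altered redox balance, such as salicylic acid depletion or peroxidase overexpression, causes DTT to oxidise the sensor in one group. Here both groups are the same wild-type material, and DTT lowered the ratio as expected. Only the instrument differs, which is exactly what separate endpoints should account for. He should keep 100 × (R − Rmin)/(Rmax − Rmin), using each microscope's DTT ratio as Rmin and its peroxide plateau as Rmax, and compare the resulting mock indices.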